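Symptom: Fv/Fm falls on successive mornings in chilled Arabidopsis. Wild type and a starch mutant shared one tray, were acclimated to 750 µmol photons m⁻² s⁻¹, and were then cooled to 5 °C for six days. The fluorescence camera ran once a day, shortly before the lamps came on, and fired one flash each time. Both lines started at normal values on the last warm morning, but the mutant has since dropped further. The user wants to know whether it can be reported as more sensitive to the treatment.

Declines like this arise when cold slows carbon fixation and photosystem II repair while the leaves go on absorbing bright light. Damage and sustained quenching then outlast the night and lower the next morning's Fv/Fm.

The camera can sometimes contribute. Saturating pulses given more often than hourly through days of cold and bright light may substantially inhibit plants, although the evidence is only preliminary. This tray, however, received one pulse a day, in darkness. That is the very schedule one would use as the control for such an effect, so there is no need to change it or repeat the run with fewer pulses. Treat the decline as a response to the treatment and analyse it normally.

1. Outline each rosette, excluding soil and overlapping leaves, and confirm that the images are not overexposed.
2. Extract the minimum fluorescence, Fo, and the maximum during the pulse, Fm, for every plant on every morning.
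3. Calculate Fv/Fm = (Fm − Fo)/Fm.
4. Subtract each plant's value on the last warm morning from its later values, and plot the changes by genotype.
5. Fit a model to Fv/Fm with genotype, day and their interaction, including plant as a random effect because the same individuals were followed. The interaction tests whether the lines decline differently.
6. Report the difference in decline with its confidence interval, counting plants as the replicates.
7. If you add further runs, include the wild type in each and estimate the variance due to run and genotype. Distrust comparisons across runs if run dominates.

If the mutant's larger drop is clear against the variation among plants, report that its photosystem II efficiency is more sensitive to cold and bright light. Describe this as a sustained loss of maximum efficiency, since Fv/Fm alone does not separate damage from quenching that persists overnight.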